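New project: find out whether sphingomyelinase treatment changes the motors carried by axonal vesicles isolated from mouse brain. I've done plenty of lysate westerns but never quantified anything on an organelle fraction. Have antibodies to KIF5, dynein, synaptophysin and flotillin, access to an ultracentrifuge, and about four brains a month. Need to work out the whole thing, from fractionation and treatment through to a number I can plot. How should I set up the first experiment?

I'd split one vesicle prep into treated and control aliquots, refloat them, and measure motor per synaptophysin. Flotation separates vesicles from released motors and aggregates, which pelleting can't do reliably. Use the first brain as a pilot and the next three as independent replicates.

1. Homogenize one fresh brain in about 4 mL of cold 0.32 M sucrose, 10 mM HEPES pH 7.4, with EDTA-free protease inhibitors. Avoid detergent and high salt.
2. Spin at 1,000 g for 10 minutes, then spin the supernatant at 12,000 g for 15 minutes. Collect vesicles from that supernatant onto a 2 M sucrose cushion at 100,000 g for an hour.
3. Dilute into HEPES buffer with 2 mM magnesium chloride and split into mock, active enzyme and heat-inactivated enzyme. Start with Bacillus cereus sphingomyelinase at 0.1 U/mL for 30 minutes at 37°C, trying 1 U/mL in the pilot too. Keep an untreated aliquot on ice to reveal losses from warming.
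4. Stop with 10 mM EDTA on ice. Adjust to 1.4 M sucrose, overlay with 1.2 M and 0.25 M, and spin at about 150,000 g for two hours in a swinging bucket. Collect the upper interface and save the load zone.
5. Blot all conditions together with fluorescent secondaries, beside a twofold dilution series of mock vesicles. Use only bands in the linear range.
6. Divide each motor by synaptophysin, then by the mock ratio. Plot one point per brain and test the log ratios against zero.

Confirm digestion by lipid TLC or a sphingomyelin assay, or a negative result will mean little. Don't normalize to flotillin, because a lipid treatment may release it while motors stay bound, which would look like a motor gain. Cholesterol extraction can do this on late phagosomes, though it may not hold elsewhere, so plot each protein separately and check that synaptophysin recovery is steady. Real motor loss should also show up as a gain in the load zone.

This fraction contains vesicles from throughout neurons and glia. If you see an effect, follow up with synaptophysin immunoisolation, using an antibody to its cytoplasmic tail, to support an axonal origin.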